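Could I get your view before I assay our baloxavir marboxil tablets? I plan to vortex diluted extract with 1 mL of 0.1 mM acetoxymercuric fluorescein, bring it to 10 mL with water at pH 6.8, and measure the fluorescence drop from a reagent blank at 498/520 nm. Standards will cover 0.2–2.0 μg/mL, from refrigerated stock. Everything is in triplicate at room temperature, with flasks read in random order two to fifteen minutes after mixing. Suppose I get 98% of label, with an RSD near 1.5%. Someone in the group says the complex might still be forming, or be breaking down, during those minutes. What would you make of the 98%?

Your colleague's concern would matter if the quenching changed appreciably over those minutes and samples were read at systematically different ages from standards. The expected interaction, mercury coordinating to the drug's thioether sulfur, should equilibrate quickly. Hydrolysis of the prodrug should be slight over fifteen minutes at pH 6.8 and room temperature, and would leave that sulfur intact anyway.

Your design also limits how much drift could be hiding. Random reading order turns a time dependence mainly into scatter. With readings spread across thirteen minutes, their times have a standard deviation of roughly four minutes, so even if timing caused your entire 1.5% RSD, the drift would be only about 0.4% per minute. That is a rough bound with triplicates, and pipetting and instrument noise must account for some of the scatter. A chance difference of two or three minutes between the average ages of samples and standards would then shift the result by about 1% at most. A complex that was substantially forming or decaying would give much poorer replicates.

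I would take the 98% at face value, as tablets close to label claim, with an uncertainty of a percent or two. Rereading one standard at two and fifteen minutes would document stability for your colleague, but I would expect little change.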